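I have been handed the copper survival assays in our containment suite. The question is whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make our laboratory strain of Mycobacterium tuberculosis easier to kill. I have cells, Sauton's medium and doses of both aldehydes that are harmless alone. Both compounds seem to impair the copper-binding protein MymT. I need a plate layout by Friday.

The natural first move is to pretreat with both aldehydes, giving them time to weaken copper defenses. But that would probably leave me with more survivors after methylglyoxal than with copper alone. Methylglyoxal sensitizes when it arrives with copper. By contrast, pHBA sensitizes with a 24-hour lead and appears protective without one. A common target does not give me a common timetable.

I will therefore set up washed, declumped cells at OD580 0.08 on day −1 and dose only the pHBA wells, at 1.2 mM. On day 0, I will add a CuSO4 series around 30 µM, giving the methylglyoxal wells their freshly diluted aldehyde at the same time. Each schedule needs time-matched untreated and single-agent controls. After 10 days at 37°C, I will plate from undiluted through 10⁻⁶.

My score is log10(combination / aldehyde only) − log10(copper only / untreated), and I will call it sensitization if it stays negative across independent runs. The protective effects are poorly documented, so I will run both timings side by side before calling either compound ineffective.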